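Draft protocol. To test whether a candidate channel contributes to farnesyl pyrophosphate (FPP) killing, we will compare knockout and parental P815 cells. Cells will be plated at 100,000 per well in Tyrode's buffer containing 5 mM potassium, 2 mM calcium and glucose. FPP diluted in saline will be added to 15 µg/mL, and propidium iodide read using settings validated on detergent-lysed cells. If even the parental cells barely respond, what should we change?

Comments. Poor detection would ordinarily be suspected first, but the detergent validation answers that. Look instead at where the ingredients meet. A reagent can be perfectly soluble in its stock and still fall out on entering a well that holds an incompatible ion, leaving the target underdosed.

The saline dilution thus gives FPP no protection from calcium in the well. With the parental cells barely dying, a protective knockout would be missed. Calcium cannot simply be omitted, since death requires it, but it can be postponed. Expect a threshold of 9–12 µg/mL in saline with late calcium, compared with 30–60 in Tyrode's. Precipitation probably contributes, though the buffers also differ otherwise. Revise as follows:

1. Wash both lines twice in calcium-free PBS, and resuspend in 0.9% NaCl with dye.
2. Record a baseline, then add FPP to 6, 9, 12, 18 or 30 µg/mL.
3. Wait 10 minutes, keeping the interval identical for both lines.
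4. Add CaCl₂ to 2 mM, mix, and read every 30 seconds for an hour.
5. In the first run, include parental wells given calcium before FPP in the same saline, to test whether order explains any improvement.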